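Glance at cells stained with the membrane dye DiI, and you might decide that an overexpressed protein makes few protrusions. Its own fluorescent tag can reveal long, thin tubules that the dye barely fills, probably because DiI favours other membranes. An experiment can create exactly what its probe sees worst.

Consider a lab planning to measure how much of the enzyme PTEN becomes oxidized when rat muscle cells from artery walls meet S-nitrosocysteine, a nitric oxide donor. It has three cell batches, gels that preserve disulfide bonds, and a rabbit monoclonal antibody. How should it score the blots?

For dye, read antibody, and for tubules, read oxidized enzyme. Poor labelling would again shrink the apparent effect.

With one commonly used antibody, that happens: S-nitrosocysteine makes PTEN hard to detect, probably by hiding the patch that the antibody grips. The customary score, oxidized signal divided by oxidized plus reduced, is then too low. The lab should instead measure how far the reduced band falls below untreated levels, correcting for total protein. It should also treat portions of each extract for 30 minutes with vehicle or a reducing agent, either DTT or ascorbate at 20 mM. A band that returns only with DTT would indicate that the missing enzyme was there all along, probably as a disulfide.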